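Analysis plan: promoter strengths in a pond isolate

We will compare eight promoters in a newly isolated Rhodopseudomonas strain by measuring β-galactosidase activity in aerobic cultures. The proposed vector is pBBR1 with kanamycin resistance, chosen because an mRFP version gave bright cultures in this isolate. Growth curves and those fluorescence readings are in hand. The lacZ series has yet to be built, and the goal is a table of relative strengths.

The marker will be chosen before cloning the series, because bright mRFP cultures do not validate a lacZ plasmid. In R. palustris CGA009, kanamycin can maintain pBBR1 with mRFP yet leave most cells apparently without plasmid when the cargo or origin changes. Gentamicin is the default there. That guidance rests on one strain and few replicates, so our isolate needs its own comparison.

1. We will expose wild type to a range of doses of each drug under assay conditions and record the time to arrest. We will then plate without antibiotic and watch ten days for survivors.
2. We will build the intended pBBR1 lacZ construct with each marker, insulating the reporter from marker transcription.
3. Total DNA from three independent transformants at mid-exponential phase will undergo qPCR, with standard curves of 90–110% efficiency. Copy number will equal marker copies divided by copies of a single-copy chromosomal gene.

A ratio below one will disqualify a construct even if it grows and gives signal. Among passing markers, we will adopt the one whose drug stops wild type fastest with the fewest survivors. Only then will we compare activity per cell density across promoters.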